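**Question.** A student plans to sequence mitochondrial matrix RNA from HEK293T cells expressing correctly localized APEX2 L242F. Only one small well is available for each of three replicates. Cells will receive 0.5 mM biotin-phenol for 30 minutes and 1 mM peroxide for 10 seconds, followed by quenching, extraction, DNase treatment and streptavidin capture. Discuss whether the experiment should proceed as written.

**Model answer.** The plan applies conditions developed for one substrate to a chemically different one. A concentration becomes conventional because it worked for its first purpose, and it may be limiting for a second even when the method still produces a signal.

Biotin-phenol at 0.5 mM is the convention for proteins. Applied to RNA, it gives needlessly low recovery. The student risks weak libraries and might wrongly conclude that the method cannot work with so few cells.

The student should change both probe and dose, to 5 mM biotin-aniline for 30 minutes at 37°C. Either probe recovers more RNA at 5 mM, but biotin-phenol also collects substantially more from outside the intended compartment, while biotin-aniline shows no evident loss of specificity. This difference is empirical, and faster quenching of aniline radicals is only a possible explanation. The concentrated probe alone scarcely harms the cells.

The 10-second pulse can stay, as it sacrifices little with L242F. It should be followed by three quenches with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, and then immediate extraction.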